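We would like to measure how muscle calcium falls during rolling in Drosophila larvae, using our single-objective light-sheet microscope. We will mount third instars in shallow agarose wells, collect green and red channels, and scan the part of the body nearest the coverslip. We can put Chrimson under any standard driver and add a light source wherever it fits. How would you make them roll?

Start from the fact that your volume covers just one side of a moving body. Any trigger that carries a direction can line the animal up relative to that volume, and so decide which part of the cycle gets recorded.

The convenient choice, lighting the nociceptors through the objective, is such a trigger. Muscles shorten as they enter the C-bend and relax as they leave it, and you could fill your disk with the former when you need the latter.

Larvae roll toward nociceptive input. In second instars stimulated through the objective, the facing muscles are contracting in around 80% of rolls, probably because the light acts most strongly on the near side. I suspect the same for your older animals and different optics, but that needs checking.

I would put Chrimson in the downstream Goro command neurons, whose activation has yielded both views, possibly by bypassing information about stimulus location. Run a pilot, classify each roll as contracting or relaxing regardless of its direction, and size the experiment from the relaxing fraction, which may not be half. If you need the sensory route, provisionally allow six rolls per usable recording. Measure decay only in relaxing views, since muscles that blur into the bend have not necessarily switched off.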